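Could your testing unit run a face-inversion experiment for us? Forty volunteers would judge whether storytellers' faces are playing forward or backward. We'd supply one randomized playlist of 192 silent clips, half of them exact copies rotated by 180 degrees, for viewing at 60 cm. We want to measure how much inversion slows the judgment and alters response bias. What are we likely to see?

Brightness and motion energy needn't concern you, since rotated copies preserve both.

However, your playlist keeps toggling a blatant departure from normal while volunteers hunt for a slight one. An irrelevant cue that resembles the answer may get used as the answer, and toggling may itself take a toll.

You're therefore likely to see a "forward" bias for upright storytellers and slightly slower inverted responses, and to overestimate what inversion alone does. Both can result from mixing the orientations, probably because viewers link upright with "forward" and must keep readjusting. On the slim evidence available, blocked presentation shows neither difference, but retains better sensitivity for upright faces.

Please send two playlists, one per orientation, each with 48 forward and 48 backward clips. We'll shuffle within each, put a break between them, and start twenty volunteers on each list. Add d′ to your outcomes, because that is where you should still expect an inversion effect.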